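Swapping a cysteine out of bacterially expressed AMPK is meant to remove one reactive group. I read that at the activation loop it also prevents a self-phosphorylation that stabilises the drug pocket, possibly because cysteine oxidation drives that reaction. A functional enzyme then looks drug-insensitive. Even a modest swap can cost something unplanned.

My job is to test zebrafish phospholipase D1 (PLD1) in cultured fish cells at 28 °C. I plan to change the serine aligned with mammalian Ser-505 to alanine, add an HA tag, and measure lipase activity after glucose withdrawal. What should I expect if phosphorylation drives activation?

I too am expecting one residue to have one job, when it may support several that disappear together. My serine matches the cysteine, and basal catalysis the unplanned loss. I expect no activation, but a dead enzyme would give that whether or not phosphorylation matters.

In mammalian PLD1, alanine at Ser-505 reportedly abolishes resting activity, while glutamine blocks phosphorylation and keeps it. The cause is unknown and the evidence narrow, so for fish this is only a suspicion.

AMPK's missing phosphate can be restored, but I know of nothing to add back here. I'll build both alanine and glutamine, match expression, and subtract empty-vector activity in fed cells. Only a version retaining about the wild-type level goes on to glucose withdrawal.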